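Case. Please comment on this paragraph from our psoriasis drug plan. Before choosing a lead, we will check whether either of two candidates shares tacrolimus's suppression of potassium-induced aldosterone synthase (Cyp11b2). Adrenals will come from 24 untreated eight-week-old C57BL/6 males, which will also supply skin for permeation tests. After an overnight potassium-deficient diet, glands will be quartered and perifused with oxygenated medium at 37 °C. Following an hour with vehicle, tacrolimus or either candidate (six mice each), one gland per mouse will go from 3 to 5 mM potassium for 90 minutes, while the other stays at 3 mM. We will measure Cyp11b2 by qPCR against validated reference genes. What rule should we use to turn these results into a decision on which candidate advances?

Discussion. The natural rule compares each mouse's stimulated gland with its partner and favours the candidate that preserves the rise in Cyp11b2. That requires a rise in the vehicle group, which nothing in your paragraph establishes. If the glands do not respond, both candidates will match vehicle and could look safe.

Could they fail to respond? Poor oxygenation worries me little, because the glomerulosa lies at the surface of perifused quarters. A step from 3 to 5 mM is within the range these cells sense, and the diet should lower the baseline. However, ninety minutes is short for a modest stimulus to add measurably to existing transcript, so the responsiveness of the donor tissue matters.

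Your donors are all male, which may suit the skin work better than the adrenal work. I know as background, rather than from your plan, that mouse adrenals differ markedly by sex, with androgens affecting cortical turnover and steroid production. Male glands could therefore respond weakly under conditions that work in females. Males certainly regulate aldosterone through potassium in life, but that does not guarantee a quick transcriptional response in cut tissue. I cannot say that failure is likelier than success, but the risk is too large to stake 24 mice and a lead on.

I would first run the exact protocol with vehicle alone in about four males and four females. Keep males if they induce clearly, and switch the adrenal work to females if only they do. If neither does, revise the stimulus before testing drugs. The pilot's scatter will also indicate whether six per group is enough.

Then calculate each mouse's log ratio of expression at 5 versus 3 mM, and interpret the candidates only if vehicle induces and tacrolimus suppresses that induction. Advance a candidate whose confidence interval excludes losing more than a preset share of the vehicle response, say half. If both pass, choose on efficacy and permeation. An interval spanning that margin is inconclusive, and a flat vehicle response clears neither compound.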